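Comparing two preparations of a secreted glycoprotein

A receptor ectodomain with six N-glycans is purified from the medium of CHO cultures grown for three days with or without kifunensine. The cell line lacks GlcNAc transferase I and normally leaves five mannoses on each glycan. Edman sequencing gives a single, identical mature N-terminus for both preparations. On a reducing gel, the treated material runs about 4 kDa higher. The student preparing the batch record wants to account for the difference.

Retained mannose is the appropriate reading. Such a shift becomes ambiguous when treatment could also change which form of the polypeptide accumulates. Overexpressed EDEM1, for example, can remain slower than its control after prolonged kifunensine treatment even when its N-glycans have been removed. Delayed cleavage of its signal sequence is a plausible but unproven reason, and would add a similar mass of about 2–4 kDa.

Here, however, both preparations begin at the same mature residue. The signal sequence has been removed from each and cannot contribute to the difference. The ordinary calculation applies.

1. Establish the starting glycan. In this cell line, processing stops mainly at five mannoses, so the control carries no complex glycans to complicate the comparison.

2. Establish the treated glycan. Kifunensine inhibits class I mannosidases, leaving mostly nine mannoses, with some glycans carrying eight. Each site therefore gains three or four residues.

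3. Calculate the expected increase by multiplying the number of glycans, the extra mannoses per glycan, and 162 Da. The lower value is 6 × 3 × 162 = 2,916 Da, and the upper value is 6 × 4 × 162 = 3,888 Da.

4. Compare this range with the gel, reading both bands against the same ladder. An apparent increase of about 4 kDa agrees with the predicted 2.9–3.9 kDa. Glycoproteins do not migrate strictly according to mass, so the gel should not be used to claim an exact mannose count.

5. Enter the conclusion in the batch record. Suitable wording is: "The treated preparation migrates approximately 4 kDa higher, consistent with mannose retention on its N-glycans. Both preparations have the same mature N-terminus."

The student can complete the record with the data in hand. Membrane extraction or further tests of signal cleavage would address a possibility that the sequencing has already excluded.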